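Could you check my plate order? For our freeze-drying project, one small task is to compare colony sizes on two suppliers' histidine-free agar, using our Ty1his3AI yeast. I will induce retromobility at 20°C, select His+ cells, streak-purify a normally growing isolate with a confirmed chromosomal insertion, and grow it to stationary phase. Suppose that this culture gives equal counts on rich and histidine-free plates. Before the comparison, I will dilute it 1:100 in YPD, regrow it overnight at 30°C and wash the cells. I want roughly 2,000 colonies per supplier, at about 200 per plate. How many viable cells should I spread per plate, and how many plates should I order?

The order rests on one viable cell giving one colony on histidine-free agar. That equivalence holds for the stationary culture, so the issue is whether it survives six or seven further generations without selection.

The low frequency of His+ cells in a retromobility assay is irrelevant at this stage. That frequency describes the creation of an intron-free HIS3 copy through splicing and reverse transcription. Your purified isolate already carries such a copy in a chromosome, and its descendants inherit it without another transposition event. Regrowth at 30°C suppresses new Ty1 movement but does not remove an existing insertion.

A viable count could still mislead if it combined His+ cells with a substantial His− population. An unstable plasmid-borne marker or a mixed starting colony could cause that, but the confirmed insertion, streak purification and equal plate counts argue against both. Recombination between the element's terminal repeats can delete HIS3, and gene conversion can remove it, but these events are far too rare to affect counts after one night. Because the isolate grows normally, the rare losses have no plausible advantage large enough to take over. Silencing at the insertion site is conceivable, although nothing in the plating result suggests it.

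Washing deals with histidine carried over from YPD, and internal stores cannot support a full-sized colony. The two agars may give different colony sizes, which is your intended measurement, but there is no reason to budget for a large difference in colony number. Spreading the same suspension at the same density also keeps crowding comparable. Sampling variation at 200 colonies is about 14 per plate, comfortably within your approximate target.

Spread about 200 viable cells per plate and order ten plates from each supplier, twenty in total. I am confident this will give roughly 2,000 colonies per supplier, with no correction needed for retromobility frequency or marker loss.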